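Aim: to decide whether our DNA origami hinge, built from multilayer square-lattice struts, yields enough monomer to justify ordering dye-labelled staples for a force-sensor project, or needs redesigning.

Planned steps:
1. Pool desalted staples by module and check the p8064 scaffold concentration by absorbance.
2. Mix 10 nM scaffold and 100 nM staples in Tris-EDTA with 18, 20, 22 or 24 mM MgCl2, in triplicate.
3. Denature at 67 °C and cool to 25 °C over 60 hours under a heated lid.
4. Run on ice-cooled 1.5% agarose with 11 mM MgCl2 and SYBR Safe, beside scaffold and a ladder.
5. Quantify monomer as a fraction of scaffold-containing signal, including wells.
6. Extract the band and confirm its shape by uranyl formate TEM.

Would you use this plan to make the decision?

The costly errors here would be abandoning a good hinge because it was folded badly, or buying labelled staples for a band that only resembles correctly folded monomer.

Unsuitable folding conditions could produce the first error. TEM guards against the second, and the magnesium range is sensible, but does the hinge need 60 hours of cooling? Theory alone cannot say. Experimental evidence on such struts, though limited to a few designs, shows that folding often finishes within hours, around 65 to 58 °C, and further warm incubation mainly adds multimers and aggregates. The long ramp could therefore make a good hinge look poor.

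The smallest check is one extra set of tubes at 20 mM MgCl2, held at 67 °C for 15 minutes, stepped from 65 to 58 °C at 30 minutes per degree, then chilled quickly to 4 °C. Run these beside the 60-hour samples before deciding. Plentiful, correctly shaped monomer with cleaner wells implicates the ramp and justifies ordering. Incomplete folding suggests that this hinge needs a lower window or longer dwells. Heavy aggregation under both programs gives better grounds for suspecting the design.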